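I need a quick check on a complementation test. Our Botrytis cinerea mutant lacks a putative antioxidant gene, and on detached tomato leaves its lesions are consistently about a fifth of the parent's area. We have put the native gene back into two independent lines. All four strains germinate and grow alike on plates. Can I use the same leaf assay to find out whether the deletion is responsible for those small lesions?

Yes, keep your assay. Detached tomato becomes a problem when a detoxification mutant looks nearly normal and someone concludes that the gene is unimportant. That situation calls for other hosts. Your mutant already has a large, repeatable defect on these leaves, so the phenotype you want to complement is plainly visible.

Place the parent, mutant and both restored lines on each leaf, rotating their positions. Use 20 µL droplets of ungerminated conidia at 100,000/mL in Gamborg's B5 with 25 mM glucose. Take leaves from five plants in each of three runs, with at least three droplets per plant and strain.

Measure at 48–60 hours, remove the droplet area and divide by that run's parental mean. Note any failed infections. Compare strains with run and plant in the model, giving confidence intervals for each restored line against both the mutant and the parent.

If both lines return close to the parental level, attribute the small lesions to the deletion, and state that the test used detached tomato leaves.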